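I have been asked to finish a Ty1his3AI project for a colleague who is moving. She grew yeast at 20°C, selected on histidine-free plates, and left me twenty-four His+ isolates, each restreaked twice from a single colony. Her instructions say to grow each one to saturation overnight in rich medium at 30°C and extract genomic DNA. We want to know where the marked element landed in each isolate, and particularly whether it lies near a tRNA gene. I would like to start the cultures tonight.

Does the overnight growth put anything at risk? It would if I were measuring how common His+ cells are in a mixed culture. That fraction falls with doublings during regrowth, even at 30°C, and taking cultures to early stationary phase can cut apparent rates something like sixfold. A rate comparison would need matched doublings, a mid-exponential harvest, and immediate plating.

These isolates have been through single colonies, though. Essentially every cell in a tube will carry the same heritable insertion, so there is no unmarked majority to overtake it. My answer is a chromosomal position, and slower growth would change only the DNA yield. I can follow her instructions as written.

1. I will pick one colony of each isolate into 5 mL of rich medium, and include the parental reporter strain as a control.
2. I will shake the tubes overnight at 30°C, giving any thin cultures a few more hours. This temperature also suppresses further Ty1 movement, which suits me.
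3. I will freeze part of each culture in glycerol so that every mapped site has a stock behind it.
4. I will pellet the remainder, extract genomic DNA, and check its concentration and integrity.
5. I will recover the DNA flanking the marked element with our usual junction protocol, sequence it, and align it to the reference genome. The parent will show me which junctions were already there.
6. I will confirm each new junction by PCR in the isolate and the parent, then record its distance from the nearest tRNA gene.

I have no need for growth curves or a correction for loss. Dense cultures will give me plenty of DNA, so the tubes can go in this evening.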